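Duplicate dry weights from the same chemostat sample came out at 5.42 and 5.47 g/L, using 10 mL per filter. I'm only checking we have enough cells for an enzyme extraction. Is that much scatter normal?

Yes, that is normal, and in fact it is good agreement. Your duplicates differ by 0.05 g/L, or about 1%, and filter dry weights commonly differ by 1 to 2%. With 10 mL samples, that is only 0.5 mg in about 54 mg of cells, which a little pipetting variation or moisture on the filter easily explains. Call it 5.4 g/L and go ahead without repeating it.

For a typical extraction, 50 to 100 mg of dry biomass is plenty, so you need about 10 to 20 mL of culture. Assuming roughly 40% protein and only partial recovery on breaking the cells, you can expect several milligrams to a few tens of milligrams of soluble protein, enough for many routine activity assays. If you plan to purify the enzyme, scale up according to its abundance.

Harvest onto ice, spin at about 4,000 g for 5 to 10 minutes at 4 °C, and wash once in cold buffer. If the chemostat needs to stay at steady state, keep the withdrawal below about 5% of the working volume, or collect effluent on ice for larger amounts. It is worth freezing a second pellet at the same time, provided your enzyme tolerates it, so that a poor extraction doesn't cost you another sample.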